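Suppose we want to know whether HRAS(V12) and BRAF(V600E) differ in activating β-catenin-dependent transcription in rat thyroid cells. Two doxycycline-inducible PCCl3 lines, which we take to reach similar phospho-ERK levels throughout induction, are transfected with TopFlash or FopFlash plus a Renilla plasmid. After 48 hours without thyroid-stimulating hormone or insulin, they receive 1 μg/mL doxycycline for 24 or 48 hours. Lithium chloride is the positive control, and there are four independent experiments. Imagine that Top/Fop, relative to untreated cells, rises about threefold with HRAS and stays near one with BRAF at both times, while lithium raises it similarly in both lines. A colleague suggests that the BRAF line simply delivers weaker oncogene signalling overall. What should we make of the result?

Weaker signalling in the BRAF line could mimic pathway specificity if the reporter responded only above a threshold. To explain a threefold rise against none, however, BRAF would have to deliver appreciably less of the signal that the two oncogenes share. That signal is MEK–ERK activity, and phospho-ERK is similar throughout induction. The flat response at both times also argues against a simple delay. HRAS does engage additional effectors, including PI3K and RalGDS, but that broader output is the biological difference being tested.

Another possibility is that the BRAF line cannot report β-catenin activity, through poor transfection or defective TCF machinery. The defect would have to be nearly complete, yet lithium works equally well in both lines. Renilla and FopFlash further account for transfection efficiency and general effects on transcription.

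The result therefore supports a real difference. In these hormone-deprived PCCl3 cells, HRAS(V12) raises β-catenin/TCF reporter activity about threefold, whereas BRAF(V600E) does not detectably do so over 24 to 48 hours at comparable ERK activation. That level of ERK activity is insufficient by itself, although it might still be required. A RAS effector such as PI3K–AKT is a plausible contributor, which inhibiting it during HRAS induction would test.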